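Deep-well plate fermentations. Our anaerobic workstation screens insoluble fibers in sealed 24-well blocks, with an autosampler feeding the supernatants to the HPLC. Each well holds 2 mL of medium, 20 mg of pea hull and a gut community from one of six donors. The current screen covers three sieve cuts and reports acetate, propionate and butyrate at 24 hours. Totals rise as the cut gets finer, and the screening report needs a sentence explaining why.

A quick report would credit the whole gain to more accessible fiber, probably overstating it. Particles that feed nothing can modestly raise short-chain fatty acid (SCFA) output, finer ones most, even after 24 hours in 5% glucose.

1. Load wells with washed glass beads matching each cut, at several masses from 0 to 500 mg, because size and amount both matter.
2. Supply all these wells, including bead-free ones, with 5% glucose, since starvation would conceal the effect. Repeat at a concentration giving hull-like yields.
3. Inoculate at 1% from the same donors' overnight cultures and incubate anaerobically for 24 hours at 37°C.
4. Fit SCFA ~ bead size + bead mass + (1 | donor), so donor variation does not bury a small increase.
5. Compare fine-minus-coarse differences for beads and hulls at similar surface area. Bead area is 6 × mass / (density × diameter). Subtraction is approximate because the materials and carbon supplies differ.
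6. Measure pH in sterile and inoculated wells and try another material, because glass can leach alkali.

Results vary between laboratories, so confirm the effect in our blocks.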